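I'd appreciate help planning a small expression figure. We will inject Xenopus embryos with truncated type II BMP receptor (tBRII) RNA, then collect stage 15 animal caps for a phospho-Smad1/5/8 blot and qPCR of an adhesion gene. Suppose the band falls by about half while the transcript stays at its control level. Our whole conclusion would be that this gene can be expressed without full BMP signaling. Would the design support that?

Yes, it would. Interpretation gets difficult when someone attributes a change in tBRII caps specifically to BMP, because the construct suppresses Activin/Nodal signaling as well. Experience differs from lab to lab, so anyone making that attribution should check both phospho-Smads in their own caps.

In your scenario, there is no expression change to attribute. The transcript persists while BMP signaling is measurably reduced, and your sentence remains true whether or not a second pathway is also down.

Take the protein and RNA samples from the same injected clutch, with tracer-only siblings as controls, and repeat with independent clutches. Normalize phospho-Smad1/5/8 to total Smad1 and the transcript to stable reference genes. Show a confidence interval for the expression ratio, so readers can see how large a decrease you can exclude. Keep the word "full" in your conclusion, since considerable BMP signaling will remain.

If the band falls and the transcript holds, go ahead and conclude that the gene can be expressed without full BMP signaling.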